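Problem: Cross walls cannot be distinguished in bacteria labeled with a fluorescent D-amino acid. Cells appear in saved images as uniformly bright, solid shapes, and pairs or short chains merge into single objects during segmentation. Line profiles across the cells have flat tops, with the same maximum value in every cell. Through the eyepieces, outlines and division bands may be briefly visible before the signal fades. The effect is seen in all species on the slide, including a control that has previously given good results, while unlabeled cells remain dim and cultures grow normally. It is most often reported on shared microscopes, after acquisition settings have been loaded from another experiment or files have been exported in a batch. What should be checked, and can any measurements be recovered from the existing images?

The images are almost certainly saturated, either during acquisition or on export. Flat profiles with an identical maximum indicate clipping. Open an original microscope file and inspect its pixel values.

- If raw values pile up at the detector limit (commonly 255, 4095 or 65535), reduce illumination, then exposure or gain, until the brightest septa reach about 70% of the range. Lower illumination also slows fading.
- If only the exports are clipped, export again as TIFFs at the original bit depth, with contrast scaling off.
- If detail returns on resetting the display range, the data are intact.

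Intact originals allow full reanalysis. Intensities clipped during acquisition cannot be restored, even by deconvolution. Those images may still give counts and rough shapes of isolated cells, but sizes will be inflated, and septal measurements are lost. An accompanying phase contrast channel may provide reliable dimensions.

Before repeating the experiment, test the settings on the known good control with the saturation indicator on, then check the brightest sample and keep the settings fixed. Focus in transmitted light and capture fresh fields to limit bleaching. Leftover fixed cells stored cold and dark can often be imaged without relabeling. Save a named preset and check the histogram at the start of each session.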